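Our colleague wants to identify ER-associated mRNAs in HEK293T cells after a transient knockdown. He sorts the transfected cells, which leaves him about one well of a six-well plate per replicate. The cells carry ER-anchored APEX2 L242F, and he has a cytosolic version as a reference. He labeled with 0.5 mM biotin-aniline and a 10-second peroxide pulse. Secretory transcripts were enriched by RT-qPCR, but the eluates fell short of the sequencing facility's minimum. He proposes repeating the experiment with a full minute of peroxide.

The longer pulse is unlikely to rescue these samples, because L242F delivers most of its one-minute yield within 10 seconds. The setting worth changing is the probe concentration, a carryover from protein protocols that holds RNA recovery down.

He should raise biotin-aniline to 5 mM for both constructs, incubate for 30 minutes at 37°C, and retain his short exposure to 1 mM peroxide. Three quenching washes (10 mM ascorbate, 10 mM azide, 5 mM Trolox) should lead directly into RNA extraction, DNase treatment and bead capture. He can expect appreciably more RNA that is still selective for the ER, with little cell death from the probe incubation. If his stock runs low, he should reorder it. Borrowing biotin-phenol and using it at 5 mM would contaminate the pulldown with transcripts from elsewhere.

The best dose has not been pinned down, so he should first try the old and new concentrations on spare unsorted cells. If a secretory mRNA is recovered more efficiently and keeps its advantage over nuclear XIST, he can commit the sorted samples.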